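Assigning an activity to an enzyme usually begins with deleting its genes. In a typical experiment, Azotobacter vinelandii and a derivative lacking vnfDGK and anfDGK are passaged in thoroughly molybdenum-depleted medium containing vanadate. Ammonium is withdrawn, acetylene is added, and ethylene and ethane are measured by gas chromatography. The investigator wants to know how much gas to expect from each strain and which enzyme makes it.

Expect the mutant to make about as much ethylene as its parent, roughly 1.5–2 nmol/min/mL at OD600 1, with the same ethane fraction of about 0.6%. Predicting almost nothing, because the remaining nitrogenase normally needs Mo, can be wrong by tenfold to a hundredfold. The mutant accumulates NifDK and retains the genes for making the vanadium cofactor, FeV-co, which NifDK plausibly accepts. Ethane therefore cannot prove that alternative nitrogenase proteins are responsible.

Choose standards for both strains using the parental rate:

Ethylene ppm ≈ 25 × rate × OD600 × culture mL × minutes / headspace mL.

Make sure that ethane at 0.3% of this value is detectable. Take background from cell-free blanks, and include Mo-replete and ΔnifDK cultures. Before blaming contamination, confirm the deletions by PCR and immunoblot for NifDK, VnfK and VnfG. Measure cellular Mo by ICP-MS, allowing roughly 0.2 nmol ethylene/min per pmol.

The evidence for these expectations is limited, and FeV-co insertion is inferred. Testing it requires a vanadium-free control and analysis of purified NifDK.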